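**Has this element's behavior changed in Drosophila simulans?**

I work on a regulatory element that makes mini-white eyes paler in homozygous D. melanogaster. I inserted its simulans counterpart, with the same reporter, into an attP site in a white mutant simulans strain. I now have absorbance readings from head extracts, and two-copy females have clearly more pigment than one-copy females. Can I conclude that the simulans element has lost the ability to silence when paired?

**Best answer**

First integrate the reporter without the element into that same simulans site, and measure its heterozygotes and homozygotes. In melanogaster, a second copy of mini-white can raise pigment far more than twofold at some sites, leaving room for substantial silencing even when homozygotes are darker. The evidence for that range is narrow and may not transfer between species, so your control must supply the baseline.

Assay all four genotypes in females of equal age, with 30 to 50 heads per replicate. Then divide the element line's heterozygote/homozygote pigment ratio by the control's heterozygote/homozygote ratio, propagating all four errors. A result clearly above 1 indicates pairing-sensitive silencing. For instance, a threefold rise against a ninefold control rise would score 3. Report the pigment values and the control/test ratio at each zygosity too.

Even a score near 1 would not demonstrate evolutionary loss, because functional elements can fail to silence at particular positions. Try several sites, each with its own control, before claiming a species difference.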